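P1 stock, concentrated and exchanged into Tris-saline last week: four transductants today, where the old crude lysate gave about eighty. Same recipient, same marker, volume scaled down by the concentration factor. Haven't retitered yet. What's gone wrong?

Most likely you added far fewer active particles than you calculated. Concentration rarely gives full recovery, and P1 can lose activity over a week in Tris-saline without magnesium or calcium. There are three causes worth considering:

1. The phage were lost or inactivated. Membranes retain particles, hard pelleting damages tails, and a lack of divalent ions destabilizes them. Add 10 mM MgSO4 and 5 mM CaCl2 to the stock now, and keep it at 4 °C. That limits further loss but won't revive dead phage.
2. The adsorption mix was short of calcium. P1 requires it, and your crude lysate may have been supplying it. Resuspend the recipient in 10 mM MgSO4 and 5 mM CaCl2.
3. The multiplicity was too high, killing transductants. This is plausible mainly if the concentrate came from a different, stronger lysate. Aim for 0.1 to 0.5 PFU per cell and stop reinfection with citrate.

Titer today by spotting dilutions of the concentrate and any remaining crude lysate on a lawn containing 5 mM calcium. Alongside, transduce 100 µL portions of cells with 0.1, 1 and 10 times today's dose, including crude lysate and no-phage controls. Adsorb for 20 to 30 minutes at 37 °C, add 1 mL of LB with 100 mM sodium citrate, recover for an hour and plate everything on selective agar with 5 mM citrate.

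A low titer with more colonies at the higher dose indicates loss. The expected titer with restored numbers at today's dose points to calcium, while more colonies at the lowest dose means too much phage.

If nothing rescues it, make a fresh lysate on the donor and use it crude, which is usually all P1 transduction needs. Meanwhile, streak your four colonies twice on selective citrate plates and check them by PCR. If you're just building a strain, one correct colony finishes the job.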